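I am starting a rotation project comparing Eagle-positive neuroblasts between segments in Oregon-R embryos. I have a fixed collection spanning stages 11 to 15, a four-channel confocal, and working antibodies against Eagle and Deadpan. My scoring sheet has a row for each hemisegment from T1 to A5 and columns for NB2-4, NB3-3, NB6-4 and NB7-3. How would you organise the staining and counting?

Counts like these come from matching stained nuclei to a map, so a cell missing from the map tends to go unrecorded. Your sheet needs another column. At stage 12, each thoracic hemisegment has a fifth Eagle-positive neuroblast, provisionally NB3-4, in the place that NB3-3 occupies abdominally.

Fill your free channels with Msh and Engrailed, treating Msh as essential. Pick stage 12 embryos that have finished delamination, because thoracic NB6-4 and NB7-3 die around stages 13 to 15.

Enter those two posterior, Engrailed-positive cells first, noting that abdominal NB6-4 is a glioblast. Next, find the remaining Eagle-positive neuroblast that lacks Msh and enter it as NB3-3, even though in the thorax it will look one place too lateral. The Msh-positive cell anterolateral to it is NB2-4. The Msh-positive cell on its medial side goes in your new column, which should stay empty for A1 to A5.

Expect totals of five in the thorax and four in the abdomen. How often all five are visible is poorly documented, so recheck short counts and record your own rate.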